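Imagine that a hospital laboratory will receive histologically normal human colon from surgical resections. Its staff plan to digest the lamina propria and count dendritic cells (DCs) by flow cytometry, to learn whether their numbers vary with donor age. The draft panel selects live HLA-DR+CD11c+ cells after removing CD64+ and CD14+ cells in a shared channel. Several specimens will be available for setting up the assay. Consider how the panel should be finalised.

Question 1. What could these exclusions get wrong?

In healthy mouse colon, the CD64−CD24+CD103−CD11b+ DC gate contains conventional CD14− DCs, CD14+CD26+ DCs and CD14+CD26− macrophages. Excluding CD64 alone retains those macrophages, and excluding CD14 loses the CD14+ DCs. Whether human colon shares this pattern is not established, so the laboratory must check its own tissue.

Question 2. How should it check?

It should give CD14 its own channel and stain CD26 alongside it, with a CD26 isotype control. In a few specimens, it should examine the CD64− DC gate before any CD14 exclusion, plotting CD14 against CD26. Conventional macrophages must stain well for CD14, or an empty CD14+ region means little.

Question 3. Which result decides the panel?

If CD14+ cells are negligible in that gate despite good staining, the draft can stay. Otherwise, the laboratory should count CD14−, CD14+CD26+ and CD14+CD26− cells separately for every donor, and test the sorted subsets for vacuoles, apoptotic cell uptake and T cell stimulation before giving them the mouse names.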